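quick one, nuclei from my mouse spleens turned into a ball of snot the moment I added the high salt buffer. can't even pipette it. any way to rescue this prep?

Yes, it's probably rescuable. The snot is chromatin released from burst nuclei, usually because the salt went too high, overall or locally. Assuming you want soluble nuclear proteins, keep it cold and try this:

- Calculate the final salt, including pellet volume. If it's above about 0.42 M, dilute to 0.3 M with salt-free buffer plus protease inhibitors. Check that no SDS or deoxycholate got in.
- Sonicate on ice in 5 second, low power bursts until pipettable.
- Spin at 16,000 to 20,000 g for 30 minutes and keep the supernatant. If it's still stringy, try 100,000 g for 30 to 60 minutes.

For westerns or IPs, you can instead dilute to 150 mM salt and digest with Benzonase (about 250 U/ml, 2 mM MgCl2, an hour at 4°C). Avoid that for gel shifts or DNA pulldowns, because it will eat your probe. For those, try ultracentrifuging before sonicating, since sheared DNA competes for binding.

Next time, resuspend the nuclei fully in low salt buffer, then add high salt dropwise with gentle mixing to 0.3 to 0.35 M final. Spleen packs a lot of DNA for its weight, so use two or three times your usual volume. If the pellet is sticky even before the salt, ease off the douncing and detergent.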